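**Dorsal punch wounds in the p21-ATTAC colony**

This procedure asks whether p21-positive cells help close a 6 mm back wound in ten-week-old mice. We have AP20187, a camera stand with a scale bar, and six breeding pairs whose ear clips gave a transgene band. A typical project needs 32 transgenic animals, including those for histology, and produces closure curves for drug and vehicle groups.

Most people would take any band-positive mouse and wait several days for senescent cells to accumulate before injecting. Both choices favor a false negative, and the choice of mouse must be corrected months ahead.

1. **Determine each breeder's copy number.** Use genomic qPCR against a reference gene, calibrated to a known heterozygote. A 2^(−ΔΔCt) near two indicates a homozygote. This matters most because a single dose that slows healing with two copies may do nothing detectable with one, probably for lack of caspase.

2. **Fill both groups with homozygotes.** For 32 animals, expect to raise 128 pups from heterozygous pairs, 64 from homozygote-by-heterozygote pairs, or 32 from homozygous pairs. A wild-type parent gives none.

3. **Give 2 mg/kg AP20187 shortly before punching.** The wound margin translates stockpiled p21 mRNA from about 90 minutes onward, and the cells matter most early. Inject a separate cohort on day 3 to test timing, and treat wild types to detect off-target effects.

4. **Take daily photographs.** Express areas as percentages of day 0, with days 1–3 as the primary comparison, because that is when a delay is expected. Measure epidermal tongues in early sections to assess regrowth directly.

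5. **Verify killing at about 24 hours.** Stain for p21 protein, as unwounded skin already carries the transcript. Keep dermal and epidermal counts apart, since keratinocytes may persist. Credit effects only to populations that declined.

6. **Cross-check with UC2288.** Compare 10 mg/kg on days 0–2 with days 3–5. This p21 inhibitor does not depend on the transgene.

If heterozygotes have already given a null result without verified killing, rerun that regimen in homozygotes, preferably side by side, before altering the schedule. The supporting data are sparse and outside results are mixed, so let your own counts decide. Higher or repeated doses may work in heterozygotes, and aged or chronic wounds may follow different timing.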